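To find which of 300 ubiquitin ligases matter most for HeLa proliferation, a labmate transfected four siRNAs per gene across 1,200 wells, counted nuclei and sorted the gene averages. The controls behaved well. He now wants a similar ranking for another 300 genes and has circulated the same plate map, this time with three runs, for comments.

I would cut those 3,600 wells to 600. Put all four siRNAs for a gene together, at 5 nM each, and do two independent runs. For ranking, this can be at least as reproducible as averaging individual wells. Use the freed capacity to attack your strongest candidates with additional sequences, since rerunning the originals preserves their off-target effects. Pooling hasn't won in every lab, so first pool some of your finished ligases and check, at equal replication, which format better tracks a second supplier's reagents.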